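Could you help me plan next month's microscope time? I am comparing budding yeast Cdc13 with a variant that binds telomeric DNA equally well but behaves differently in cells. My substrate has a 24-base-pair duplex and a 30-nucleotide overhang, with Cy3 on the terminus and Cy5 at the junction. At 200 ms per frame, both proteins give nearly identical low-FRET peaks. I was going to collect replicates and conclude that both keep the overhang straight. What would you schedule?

Spend most of that time on new Cy5 positions. Your proteins could bend the overhang quite differently and still look alike, provided the terminus lands somewhere away from the junction dye. Replicates would keep the same blind spot.

First, order two more duplex strands, with Cy5 about four and eight base pairs in from the junction. Anneal them to your existing Cy3 strand, and run all three substrates with both proteins under matched conditions. The response is steep: E = 1/[1 + (r/R0)^6], for dye spacing r and Förster radius R0. With a radius near 5.4 nm, closing the gap by about 2 nm lifts efficiency from 0.4 to 0.9. Shifting Cy5 along and around the helix can therefore uncover large swings, and the middle site may well outperform the innermost.

Second, collect a protein-free reference and a bound baseline for each substrate, so that you don't mistake a placement offset for movement.

Third, shorten your frames to 100 ms or less and look through hundreds of traces per condition. Subsecond spikes in a minority will barely alter the pooled peak.

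Fourth, give the dynamic fraction for each protein and position, then compare histograms made from those traces. Measure dwell times where the range is widest and reproducible. Whichever site reads highest is roughly nearest the landing spot.

Fifth, flush out free Cdc13, vary its concentration, and challenge with unlabeled telomeric DNA. Motion within a bound complex should persist at an unchanged rate, with the protein staying on. Peaks above folded bare DNA weigh against refolding, and fluorescent Cdc13 would test occupancy directly.

The precedent is just one other telomeric system in vitro, so every position may turn out quiet. Keep distances approximate, since each site affects the dye differently. Your present data show no close terminus-to-junction approach at 200 ms resolution and leave other loops open.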